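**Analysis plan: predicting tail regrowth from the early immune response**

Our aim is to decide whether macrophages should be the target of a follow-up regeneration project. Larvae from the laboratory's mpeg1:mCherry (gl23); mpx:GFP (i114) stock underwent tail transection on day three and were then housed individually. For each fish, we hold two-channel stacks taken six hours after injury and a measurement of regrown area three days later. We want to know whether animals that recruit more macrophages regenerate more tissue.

The regression depends on a predictor that contains only macrophages. Since gl23 is also expressed in some neutrophils, using all red cells could credit macrophages with an association that belongs to neutrophils and misdirect the follow-up.

We will first score both channels plane by plane, between the end of the caudal vascular loop and the wound. Single-reporter siblings imaged at matching settings will supply thresholds and bleed-through checks. After superimposed cells are separated, each will be recorded as red-only (R, including those with green inclusions), green-only (G) or filled by both signals (D).

Regrown area will then be regressed on macrophages, defined as R, and neutrophils, defined as G + D, adjusting for clutch. We will also tabulate D/(R + G + D) and the red-count inflation, D/R, by clutch. An overlap near one in seven is plausible but not well established, so only our own counts will enter the model.

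Before committing to the project, we will confirm by timelapse that D cells move like neutrophils, and retest any macrophage association with a csf1r reporter, disregarding pigment cells.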